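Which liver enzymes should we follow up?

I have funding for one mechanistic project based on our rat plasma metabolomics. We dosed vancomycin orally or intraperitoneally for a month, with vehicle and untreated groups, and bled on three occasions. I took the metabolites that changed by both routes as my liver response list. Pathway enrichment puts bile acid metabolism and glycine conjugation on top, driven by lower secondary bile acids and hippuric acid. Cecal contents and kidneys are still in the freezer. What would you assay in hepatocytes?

Accepted answer: Thaw the cecal contents before buying hepatocytes. Your list assumes that injection leaves bacteria alone, but weeks of intraperitoneal vancomycin can lower exactly those metabolites despite its renal elimination. Bacteria make secondary bile acids and supply precursors of hippuric acid, so both pathway hits could start in the gut.

Measure cecal drug and community composition for each route. Direct evidence for intestinal delivery in this setting is thin, which makes your samples valuable. Bear in mind that metabolism can shift with little change in composition.

Next, rebuild the list. Divide values by the same-day untreated median, take log10, and fit treatment and day with a random intercept per rat. Contrast each route with its vehicle and apply Ward clustering to the responsive metabolites' t-values. If the routes pair up and several secondary bile acids stay down, relabel the overlap as being of unresolved origin.

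Inspect taurine-conjugated primary bile acids separately. An increase favors gut exposure, while no increase leaves the question open. Hippuric acid is less discriminating because it falls with various antibiotics by either route. Host glycine conjugation could still contribute, but examine the kidneys for injury and address the bacterial explanation before spending your grant on it.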